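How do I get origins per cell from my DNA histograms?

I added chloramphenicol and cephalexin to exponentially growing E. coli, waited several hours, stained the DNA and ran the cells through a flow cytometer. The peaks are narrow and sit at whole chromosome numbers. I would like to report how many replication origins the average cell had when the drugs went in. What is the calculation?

Best answer: People usually average the chromosome numbers and call that origins, but this assumes initiation stopped promptly. Chloramphenicol halts translation almost immediately, yet lets origins keep firing longer than rifampicin does. Those extra rounds finish, so the peaks still look clean. Report your mean as an upper bound, possibly about a quarter too high. For an origin count, repeat with rifampicin (300 µg/ml) plus cephalexin (36 µg/ml) for about four hours, then sum each chromosome number times its fraction of cells. Findings vary between labs, so check both treatments on one split culture.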